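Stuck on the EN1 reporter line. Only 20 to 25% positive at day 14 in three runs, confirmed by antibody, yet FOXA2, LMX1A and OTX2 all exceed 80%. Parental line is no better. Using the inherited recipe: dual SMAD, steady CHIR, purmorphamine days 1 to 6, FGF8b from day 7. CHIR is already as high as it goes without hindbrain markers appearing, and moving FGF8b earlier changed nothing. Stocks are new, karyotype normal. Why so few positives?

I'd first suspect stopping purmorphamine on day 6. FOXA2, LMX1A and OTX2 become widespread before midbrain identity is complete, so they can look fine while EN1 still needs Hedgehog stimulation. Compare your recipe with purmorphamine (usually 2 µM) kept from day 1 to 14, changing nothing else. The gain is uncertain in your recipe, so count EN1/LMX1A double positives across three runs. Then try patterning to day 16, since EN1 can keep rising.

The steady CHIR is a close second, and could leave diencephalic or rostral midbrain floor plate with little EN1. Early WNT sets axial position, so raising it from the start gives hindbrain, while sustaining EN1 needs stronger WNT later. One constant dose struggles to do both, and FGF8b may not compensate.

Separately, try a CHIR boost, as in the Studer lab's protocol. It starts at 0.7 µM, rises to 7.5 µM on day 4, and drops to 3 µM around day 10 before withdrawal. Effective doses depend on the medium, so keep your current starting dose and compare boosts of 3, 5 and 7.5 µM with your unchanged recipe. Hold FGF8b constant, but add one boosted arm without it, since it may become unnecessary, as may longer purmorphamine.

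Read the reporter on days 7, 11 and 14, and check OTX2, HOXA2, BARHL1 and PITX2 at the end. You want EN1 rising and the last two falling, with OTX2 retained and HOXA2 absent. Watch FOXA2 too, because extra WNT can dorsalise the cells and call for more purmorphamine.

If neither is enough, combine continuous purmorphamine with 7 µM CHIR on days 11 to 16, or shift the early boost a day either way. Then test purmorphamine at half and double strength, since Hedgehog and WNT can oppose each other. Failing that, adopt the Studer protocol whole, including its medium and seeding density.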